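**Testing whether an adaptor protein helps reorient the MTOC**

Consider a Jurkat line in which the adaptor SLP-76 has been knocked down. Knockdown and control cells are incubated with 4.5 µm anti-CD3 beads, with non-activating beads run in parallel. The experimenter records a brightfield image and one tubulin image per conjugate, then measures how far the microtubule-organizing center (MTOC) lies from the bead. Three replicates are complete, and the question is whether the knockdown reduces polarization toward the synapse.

Repeat the comparison on a flat stimulatory surface, which the cells cannot internalize. Jurkat cells can engulf these beads efficiently, so a short distance may simply mean that the bead is in the cytoplasm.

Geometry shows how much this could matter. Ignoring the nucleus, a random point in a 10–12 µm cell falls within 2 µm of an external bead's surface roughly 3–5% of the time. For a bead just inside the membrane, the estimate is 20–40%. Replicates would repeat this bias, and non-activating beads cannot exclude it because they may be engulfed less.

1. Coat glass chambers for one hour at 37°C with anti-mouse IgG at 25 µg/ml.
2. Hold the cells on ice for 20 minutes with mouse anti-CD3 at 1 µg/ml.
3. Place them in the chambers for 15 minutes at 37°C, then fix in warm 4% paraformaldehyde.
4. Stain with phalloidin and rabbit anti-tubulin. A mouse primary would need a secondary that also binds the stimulating antibody.
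5. Record z-stacks of random fields, spaced about 0.2 µm between planes. Score all cells, reaching at least 70 per condition.
6. Classify a cell as polarized only if xz and yz views place its MTOC both centrally and at the coated surface.
7. Run cells on a non-activating adhesive surface to set any numerical cutoff. Also report MTOC height divided by cell height, since spreading alone brings the MTOC closer to the glass.

Describe the existing data only as MTOC–bead proximity, naming engulfment as an alternative explanation. Efficient Jurkat uptake is a qualitative observation whose frequency and effect on scores have not been measured. You can count it in your own lines using z-stacks with a cortical actin marker. Beads remain usable if it proves rare, but discarding frequent engulfment events may leave an unrepresentative sample.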